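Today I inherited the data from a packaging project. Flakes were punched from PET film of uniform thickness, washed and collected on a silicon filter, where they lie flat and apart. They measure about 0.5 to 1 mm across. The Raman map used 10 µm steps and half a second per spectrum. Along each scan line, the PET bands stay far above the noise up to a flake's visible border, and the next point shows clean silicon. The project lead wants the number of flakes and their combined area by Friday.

A particle usually gives its worst spectra at its margins. With short exposures, clustering may fail to label those points, which trims outlines, breaks some objects apart and erases others. If I had small, irregular debris fading into noise, I would expect a low count and a worse shortfall in area. I would then measure shapes on a darkfield image checked against hand markings, and identify each object with about 20 s of signal near its middle.

The half-second exposure makes me consider that, but what matters is whether the margins are readable. These are. The PET signal remains strong right to the physical border and gives way directly to silicon. No strip of unidentifiable spectra surrounds the flakes, and each one covers thousands of points. I can take the answer straight from the map.

My plan is as follows.

1. I will remove cosmic-ray spikes and subtract baselines, treating all spectra alike.
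2. I will cluster the data and identify the PET clusters by comparing their averages with a spectrum of the original film.
3. I will turn those clusters into a mask and count its connected regions. Since no flakes touch, each region represents one flake.
4. I will calculate area as the number of PET pixels times 100 µm², both per flake and overall, and divide by one million to express it in mm².
5. I will write down the acquisition and clustering settings, and save a typical line profile to show how the borders look.

Different groups have had different results with rapid maps, so I would inspect the border spectra against the camera view again for any new material or instrument. For this batch, the scan lines already answer that question. Friday's report will give the mapped count and area as measured.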